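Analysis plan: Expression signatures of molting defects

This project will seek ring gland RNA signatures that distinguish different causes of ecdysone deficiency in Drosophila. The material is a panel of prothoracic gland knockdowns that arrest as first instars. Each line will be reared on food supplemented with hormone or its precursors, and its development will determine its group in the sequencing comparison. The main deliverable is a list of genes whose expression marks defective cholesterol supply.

**Rationale.** The signature depends on correct group labels. Early sterols can support one molt in most larvae whose enzymes are broadly reduced. Labeling lines by a significant gain in L2 would mix these with true supply defects, so the primary endpoint will be the L3 fraction.

**Feeding.** Each line and its control will receive vehicle, cholesterol, 7-dehydrocholesterol, ecdysone and 20-hydroxyecdysone in separate replicate vials, with 5β-ketodiol and 5β-ketotriol where obtainable. An npc1a knockdown will anchor the supply group. Cholesterol will start at 40 µg per ml of food.

**Scoring.** On day 5 at 25°C, we will record size and the proportions in all three instars. Cholesterol cultures will be followed to see whether adults emerge.

**Calculation.** Each precursor's L3 fraction will be scaled as (precursor − vehicle)/(ecdysone − vehicle). Lacking a validated cutoff, we will assess differences against replicate variation. Lines responding poorly to ecdysone will remain unlabeled until that is explained.

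**Assignment.**

- The supply group requires a cholesterol value near one and essentially normal development. Small, stalled L2 larvae do not qualify.
- The discrete block group requires a switch from poor to full rescue between consecutive compounds. This identifies only the last limiting reaction.
- The broad reduction group requires partial early rescue that strengthens along the pathway.
- Lines fully rescued only by hormone, with late intermediates untested, remain unresolved.

**Verification.** Temperature-sensitive Gal80 will postpone RNAi until L2, allowing us to measure nvd, spok, sro, phm, dib and sad in dissected L3 ring glands. Whole larvae would confound expression with gland size. Neither elevated npc1a nor a titer increase on cholesterol will count as proof of defective transport, since reduced enzyme expression also produces both.

**Final comparison.** These categories derive from few knockdowns, and gradients may reflect dose, uptake or stability. Broad reduction labels will therefore stand only where transcripts agree. We will then contrast the supply group with the other resolved groups.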